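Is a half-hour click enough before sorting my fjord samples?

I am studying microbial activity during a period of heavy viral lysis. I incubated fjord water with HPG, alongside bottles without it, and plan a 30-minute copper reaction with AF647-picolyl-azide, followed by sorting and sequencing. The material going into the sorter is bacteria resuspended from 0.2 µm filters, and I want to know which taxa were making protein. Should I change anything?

Go ahead with 30 minutes.

Reaction time becomes a concern when the objects being sorted are free virions. They contain so little protein that they sit close to the cytometer's detection limit, and ordinary labeling can leave them indistinguishable from noise. For those, the starting point would be about six hours under argon with 0.1 µM dye and plenty of copper, ligand, ascorbate and aminoguanidine.

You are sorting bacteria recovered from filters. An active cell offers far more HPG for the dye to react with, and usually labels well in half an hour. Viral lysis in the surrounding water does not change that, so you have no reason to spend most of a day on the reaction.

Use your normal cell protocol with fresh ascorbate, wash out the free dye and add a DNA counterstain. Process the HPG-free bottles in the same way and use them to set the positive gate. They will also show you any pigmented cells whose chlorophyll appears in the AF647 channel. Then collect the positives and sequence as planned.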